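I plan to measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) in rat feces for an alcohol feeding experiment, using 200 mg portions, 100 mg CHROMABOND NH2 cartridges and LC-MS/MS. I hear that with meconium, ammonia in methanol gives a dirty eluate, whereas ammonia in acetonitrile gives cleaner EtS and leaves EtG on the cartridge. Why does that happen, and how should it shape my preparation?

The behavior is better established than its cause. With meconium, methanolic ammonia leaves large interferences, and hands-on experience is that ammonia in acetonitrile frees EtS while EtG and impurities remain bound. The solvent could explain the cleaner fraction, but the two eluents aren't being compared under matching conditions, so loading and washing differences could also account for it. EtG might be held by hydrophilic interactions, or it might just dissolve poorly in acetonitrile.

All of this is known for meconium, so for rat feces it is a reason to check. Good recovery from standards won't reveal interferences. Take spiked feces and spiked meconium through the following together, with fresh solutions mixed by volume.

1. Homogenize each portion with deuterated standards in 0.5 mL methanol. Extract with 1 mL hexane, spin, and reserve that layer. Add 1 mL acetonitrile to the rest, mix, and spin.
2. Pass 1 mL hexane through the cartridge, then the reserved layer, then 1 mL dichloromethane to remove fatty acid ethyl esters.
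3. Follow with 1 mL methanol and 1 mL of 1% aqueous formic acid.
4. Load the polar supernatant, wash with 1 mL methanol, and apply vacuum for 3 minutes.
5. Take the EtS fraction in 1 mL of ammonium hydroxide (25%)/acetonitrile, 5:95.
6. Wash with 1 mL of 1% formic acid in methanol and then 1 mL methanol, saving both for this check. Dry for 3 minutes.
7. Take the EtG fraction in 1 mL of 3% formic acid in methanol.
8. Evaporate separately under nitrogen at 50 °C, since wet mixing produces ammonium formate, which may weaken the signal. Redissolve each in 100 µL of 0.1% aqueous formic acid. In routine runs, combine both residues in a single 100 µL.

Assay every fraction for both analytes and interferences. Should EtG appear in the 1% wash, try a weaker wash first. Commit your experimental samples, with calibrators made in blank feces, only once recovery and cleanliness hold up beside the meconium.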